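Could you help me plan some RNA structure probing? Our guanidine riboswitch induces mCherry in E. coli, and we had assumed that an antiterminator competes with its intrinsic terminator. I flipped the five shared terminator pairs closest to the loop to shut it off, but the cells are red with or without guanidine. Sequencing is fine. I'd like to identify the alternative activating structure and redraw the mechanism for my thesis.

Redrawing now could mean explaining a structure that does not exist. Four loop-end flips can suffice to make a terminator leaky, even with unchanged pairing, GC content, and U-tract. How widely that holds is uncertain, so test yours before probing.

Rebuild in single-pair increments from both ends of the shared stretch, separately. Assay all versions, including wild type and your current mutant, with and without the aptamer and upstream antiterminator strand. Small mutants that lock off while terminating normally in isolation support your original mechanism. Reserve probing for those that stay red despite a sound terminator.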